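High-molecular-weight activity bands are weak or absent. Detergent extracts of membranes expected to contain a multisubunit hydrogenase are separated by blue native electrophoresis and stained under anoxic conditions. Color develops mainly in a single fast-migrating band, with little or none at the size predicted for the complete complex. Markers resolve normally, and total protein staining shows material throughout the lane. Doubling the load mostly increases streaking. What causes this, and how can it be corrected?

The complex is most likely dissociating during extraction or electrophoresis, releasing a catalytic module that still reduces the dye. Detergent and Coomassie G-250 can both cause this, and a higher load only adds aggregation.

Return to the original load and compare 0.5 and 1% dodecyl maltoside with 1 and 2% digitonin, at about 5 mg/mL protein. Extract for 30 minutes on ice with 10% glycerol and low salt, then clarify at 100,000 g for 30 minutes. Run at 4 °C with minimal sample dye and 0.002% G-250 in the cathode buffer, or use high-resolution clear native electrophoresis.

Alternatively, the complex may be intact but inactive. Anoxic conditions alone do not ensure activation, and a chamber's few percent hydrogen may be enough for one form but not another. Preincubate the gel for an hour in a sealed vessel flushed with pure hydrogen away from ignition sources, then stain under hydrogen with 0.5 mM benzyl viologen and 1 mM triphenyltetrazolium chloride. A duplicate lane stained under your usual gas will show whether hydrogen was limiting. Keep extraction anoxic as well. A third possibility is poor solubilization, indicated by activity remaining in the pellet or wells and corrected with more detergent per milligram of protein.

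The quickest discriminator is a native immunoblot for the catalytic subunit, or mass spectrometry of gel slices. Signal only in the fast band supports dissociation, whereas signal at full size indicates inactivity under those staining conditions. If the small form persists under all conditions, assay size-exclusion or sucrose-gradient fractions. A large active species there implicates the gel, while its absence suggests extraction damage or a naturally free module.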